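An abundant supporting ingredient can decide an experiment, because even feeble effects add up at high concentration. Engineered bacterial light-harvesting proteins offer an example. Some assemble weakly with pigment without calcium, but ordinary buffer salt can abolish this, for unknown reasons. Calcium then looks essential when it merely helps. The wild-type control tolerates salt, so it wrongly clears the buffer.

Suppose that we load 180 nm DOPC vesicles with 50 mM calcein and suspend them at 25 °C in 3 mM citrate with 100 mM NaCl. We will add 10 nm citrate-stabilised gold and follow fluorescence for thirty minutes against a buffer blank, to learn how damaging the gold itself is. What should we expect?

Here too, every sample contains one plentiful additive, and a control that tolerates it can hide its influence. NaCl is again the additive, and the blank corresponds to the wild type. The direction must be known separately: with this gold, salt promotes leakage, by an unproven mechanism. Expect rapid release and a flat blank, which would wrongly suggest that gold suffices. In low salt, it binds and bends these membranes with negligible leakage. Before blaming the particles alone:

1. Remove free dye by size exclusion into buffered sucrose.
2. Prepare sucrose and NaCl media with identical buffer and pH, matched to the measured internal osmolarity.
3. Run both with and without gold, using one vesicle batch and particle-to-lipid ratio.
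4. Report release confined to NaCl as salt-dependent leakage.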